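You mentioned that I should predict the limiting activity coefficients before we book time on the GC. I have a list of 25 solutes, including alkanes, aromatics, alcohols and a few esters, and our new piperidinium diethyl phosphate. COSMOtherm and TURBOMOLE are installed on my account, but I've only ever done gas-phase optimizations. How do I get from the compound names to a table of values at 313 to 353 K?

Take whatever solutes and ions you can from your COSMO database, then calculate the rest, probably just the ions. Build these separately from PubChem structures or by drawing them, with charges of +1 and -1.

Start with BP-SVP-AM1 (AM1 geometries, then BP/SVP COSMO single points). In diethyl phosphates it tends to come closest for alkanes, though low, while BP-TZVPD-FINE can run tenfold high but suits alcohols.

Use COSMOconf's templates if available. Otherwise, for FINE, optimize several conformers in TmoleX with BP86/def-TZVP and COSMO at infinite permittivity, followed by def2-TZVPD single points with the FINE cavity.

In COSMOtherm, select each level's matching parametrization, set each ion's mole fraction to 0.5, and calculate infinite dilution activity coefficients from 313 to 353 K in 10 K steps. Export ln gamma, exponentiate and halve it to match GC's ion-pair basis, unless the output is already converted.

The best level may differ for your liquid, so try both and BP-TZVP on one published diethyl phosphate first, choose by solute family, and treat the alkane predictions as rough.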